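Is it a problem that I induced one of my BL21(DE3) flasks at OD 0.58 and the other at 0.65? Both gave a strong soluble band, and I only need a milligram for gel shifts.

No, that's fine. Both ODs are in the normal induction window, and the gap amounts to only about five minutes of growth at 37 °C. With a strong soluble band in each flask, you very likely have well over the milligram you need.

Pool the pellets and purify them together, or freeze one at −80 °C as a backup. For gel shifts, check the purified protein's A260/A280, since a ratio near 0.6 is clean and one approaching 1 suggests bound nucleic acid, which a high-salt wash or heparin column usually removes.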